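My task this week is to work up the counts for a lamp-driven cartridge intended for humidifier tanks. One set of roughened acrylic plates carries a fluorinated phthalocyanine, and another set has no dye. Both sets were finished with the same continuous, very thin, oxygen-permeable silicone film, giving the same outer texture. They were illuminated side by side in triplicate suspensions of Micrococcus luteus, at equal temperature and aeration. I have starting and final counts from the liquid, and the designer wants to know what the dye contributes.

The usual approach is to subtract the loss with dye-free plates, and its flaw is that it assumes both sets collect cells equally. That can fail when the dye forms the outer surface. A hydrophobic fluorinated coating can nearly eliminate the loss seen on rough bare polymer, so the subtraction removes a background that is no longer there and understates killing. The evidence for that is limited, but with exposed dye I would need lit and dark runs for each surface.

Here, though, the cells touch the same silicone, with the same texture, on both sets. Neither acrylic nor dye is exposed. The dye-free plates therefore represent the attachment background properly, and because they were illuminated, they cover lamp damage as well. I can subtract as usual.

1. I will confirm from the run sheets that plate area, liquid volume and sampling times matched, since the backgrounds depend on them.
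2. I will calculate L = log10(initial count / final count) for every vessel.
3. I will average the replicates and take L(dyed, lit) − L(dye-free, lit). Working in logs treats background loss and killing as independent, which raw percentage points would not do.
4. I will give the standard error of that difference, the square root of the sum of the two squared standard errors, and show both original reductions beside it.
5. I will soak dyed plates in buffer and illuminate the buffer with uric acid, a singlet oxygen probe, to check that no sensitizer escapes through the film.
6. I will compare the plate spacing with the diffusion length, √(2Dt). For a passive bacterial diffusivity D of about 5 × 10⁻¹³ m²/s and a time t of two hours, that is roughly 85 µm, so slow killing across millimetre gaps would be unsurprising.

The difference from step 3 is the number I will send to the designer.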